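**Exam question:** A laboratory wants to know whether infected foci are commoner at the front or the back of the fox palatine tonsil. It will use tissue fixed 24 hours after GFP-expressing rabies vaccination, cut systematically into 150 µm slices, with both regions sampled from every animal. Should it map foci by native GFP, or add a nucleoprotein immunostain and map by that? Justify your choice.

**Model answer:** Differences in vaccine uptake between foxes are unimportant, because each animal supplies both regions.

Mapping by a reporter raises the question of whether it still marks all its cells. Given time, a short-lived marker can part company with a lasting one and leave older infections unseen. In fox tonsil this happens from day 2, when some strongly nucleoprotein-positive cells lack GFP, probably through faster loss of the reporter. Work extending to those days must define infection by nucleoprotein and treat GFP as secondary.

All of this tissue, however, is fixed on day 1, when the two markers coincide. Staining would add labour to identify the same foci. The laboratory should map by native GFP and compare foci per surveyed volume between the two regions within each fox.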